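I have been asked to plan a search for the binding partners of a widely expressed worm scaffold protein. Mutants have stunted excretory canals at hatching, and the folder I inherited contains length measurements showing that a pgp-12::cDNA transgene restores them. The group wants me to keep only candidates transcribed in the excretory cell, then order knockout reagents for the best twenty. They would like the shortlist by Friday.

My filter assumes that the scaffold works in that cell. If it works next door, I could discard its real partners. Canals start growing in the embryo, when pgp-12 reporters, like glt-3 reporters, also appear in other tissues. The rescue is therefore consistent with autonomy without establishing it. The extra expression is only qualitatively described, so I need to examine our construct.

First I will image our exact fragment's reporter in whole embryos throughout outgrowth, at matching copy number. If other cells glow, I will repeat the rescue using the 785 bp upstream of the T28H11.8 start codon. That driver is detectable only from the threefold stage, so failure could simply mean late expression.

For necessity, I can drive ZIF-1 from it against endogenously ZF1-tagged scaffold, checking that neighbors keep their protein. I need driver-only and tag-only controls, the latter because native ZIF-1 destroys tagged proteins in early somatic cells. If the scaffold is needed that early, I will use zif-1(gk117).

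Friday's shortlist will be provisional and will retain candidates from neighboring tissues.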